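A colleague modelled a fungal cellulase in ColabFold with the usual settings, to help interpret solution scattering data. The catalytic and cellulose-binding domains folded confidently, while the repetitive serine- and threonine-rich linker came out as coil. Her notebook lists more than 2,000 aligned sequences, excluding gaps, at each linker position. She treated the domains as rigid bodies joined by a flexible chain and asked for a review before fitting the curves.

Her treatment is sound. A low-complexity region can appear as coil merely because MMseqs2 aligned almost nothing to it, in which case a Jackhmmer search is worth running. Here the linker is already deeply covered along its whole length, so that explanation does not apply and little would be gained by searching again. She should proceed with fitting an ensemble of linker conformations, allowing for any attached glycans. The particular path that AlphaFold2 drew should carry no weight, and the scattering data should determine the range of domain separations.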